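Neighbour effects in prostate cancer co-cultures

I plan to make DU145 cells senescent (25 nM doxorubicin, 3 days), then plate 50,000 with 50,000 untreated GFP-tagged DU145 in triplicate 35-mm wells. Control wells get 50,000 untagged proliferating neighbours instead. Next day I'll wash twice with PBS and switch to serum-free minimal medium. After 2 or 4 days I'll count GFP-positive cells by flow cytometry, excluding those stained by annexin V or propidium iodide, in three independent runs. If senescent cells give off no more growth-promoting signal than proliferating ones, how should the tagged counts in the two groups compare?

The tagged cells start at the same number in both groups, and the washes remove serum and earlier secretions. With equal growth-promoting signals, a difference would need another cause. Could the proliferating neighbours use up the medium and hold the control counts down?

That would require nutrients or space to become limiting within four days. A total of 100,000 cells on about 9 cm² is sparse, and serum withdrawal slows division. A typical 2 mL of medium holds at least 11 µmol of glucose, whereas an average of 200,000 cells, each using roughly 5 pmol daily, would consume about 4 µmol. Only the difference between groups matters, and that is smaller still, because both contain the tagged cells and senescent cells remain large and metabolically active. Depletion is therefore unlikely to separate the groups appreciably.

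The viable GFP-positive counts should be about the same in both groups at day 2 and at day 4, within the variation between runs.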